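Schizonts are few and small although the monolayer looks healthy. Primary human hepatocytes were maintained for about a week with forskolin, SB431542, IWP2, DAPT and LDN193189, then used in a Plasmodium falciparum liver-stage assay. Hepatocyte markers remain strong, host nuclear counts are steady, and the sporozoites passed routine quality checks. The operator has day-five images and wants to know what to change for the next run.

Most people first add more sporozoites, trusting the medium because the cells look good. However, this cocktail preserves differentiation while supporting schizonts poorly, despite containing three individually helpful compounds. Return to serum-free Williams' E plus B27 and test additives separately: SB431542 (10 µM) for low counts, IWP2 (0.5 µM) for small forms, or DAPT (5 µM) for both. Accept a mixture only when it surpasses the base and its best ingredient with identical donor cells and sporozoites. The penalty's size is uncertain, so run the old medium alongside.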